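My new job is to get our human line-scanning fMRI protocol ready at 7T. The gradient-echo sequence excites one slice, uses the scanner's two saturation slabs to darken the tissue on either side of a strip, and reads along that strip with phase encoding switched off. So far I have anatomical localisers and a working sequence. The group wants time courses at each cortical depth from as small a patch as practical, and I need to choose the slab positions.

Ordinarily I would separate the slabs by the width I want, but their soft edges can leave a line several times broader. Scanners differ, so I will measure the width on phase-encoded images, beginning at or just above my intended gap. I will then close the gap stepwise, overlapping the slabs if necessary, but only while the centre keeps enough signal. Narrowing saturates the line itself, making 6–9 mm realistic. If we need about 4 mm, I must arrange custom pulses, with two thin, sharp bands inside two thick ones.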